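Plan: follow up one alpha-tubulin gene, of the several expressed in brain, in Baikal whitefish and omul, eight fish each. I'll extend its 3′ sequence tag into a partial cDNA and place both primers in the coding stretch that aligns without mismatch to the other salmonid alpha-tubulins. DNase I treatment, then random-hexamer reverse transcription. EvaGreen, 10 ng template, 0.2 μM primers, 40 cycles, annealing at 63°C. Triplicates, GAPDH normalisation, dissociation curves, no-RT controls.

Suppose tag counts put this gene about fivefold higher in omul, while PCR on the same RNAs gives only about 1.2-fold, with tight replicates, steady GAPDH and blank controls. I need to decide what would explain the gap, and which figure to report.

Your two methods are probably counting different things. A 3′ tag can distinguish one alpha-tubulin gene, whereas primers in a stretch identical across the family will amplify every paralogue sharing it. Those products have the same length and similar composition, so they can give one melting peak, tight replicates and blank controls.

The dilution needed is quite plausible. If your gene supplies a fraction f of whitefish alpha-tubulin mRNA and rises fivefold while the others stay level, the total rises by 1 + 4f. A 1.2-fold result needs f to be only 5%: five copies become 25 against a constant 95. That is about a quarter of a cycle, compared with 2.3 cycles for a fivefold change.

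The tag ratio could also be inflated. Ten tags against two would be compatible with a much smaller difference, and a species polymorphism in the tag or its restriction site could hide whitefish counts. Check the raw counts and both sequences. PCR saturation is an unlikely explanation, since 10 ng should put tubulin at very roughly cycle 18 to 24, with the threshold crossed before reagents run short.

The likeliest explanation is that the paralogues mask your gene. Report 1.2-fold only as pooled alpha-tubulin, and fivefold as an unconfirmed tag estimate with its counts. Redesign the primers in the 3′ UTR, at sites identical between the two species but different among paralogues, then check efficiency, sequence the product and rerun all sixteen fish. That will give you the gene-specific figure to report.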